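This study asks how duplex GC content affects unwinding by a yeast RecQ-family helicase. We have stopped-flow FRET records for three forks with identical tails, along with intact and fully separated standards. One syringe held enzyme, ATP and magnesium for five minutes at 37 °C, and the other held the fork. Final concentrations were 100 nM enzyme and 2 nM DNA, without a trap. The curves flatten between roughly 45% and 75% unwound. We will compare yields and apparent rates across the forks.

A multiple-turnover plateau is a yield that can depend on what the helicase encountered before the reaction began. When enzyme waits on DNA without nucleotide and is then given ATP, the yield can be about half that obtained by supplying ATP first. That calls for comparing both orders before interpretation. Here, the enzyme already waited with ATP and magnesium and met DNA only on mixing. This source of underestimation is absent, so we will analyze the existing records in the ordinary way.

1. We will convert fluorescence to fraction unwound using each fork's own standards.

2. We will fit F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], keeping the second term only where residuals require it.

3. We will compare A1 + A2 and the rates across forks, estimating uncertainty from independent repeats.

4. We will consider reannealing, inactivation and ATP depletion as explanations for incomplete reactions.

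Results will be labeled as DNA-initiated, multiple-turnover measurements for each substrate. Rates will be called apparent because they include DNA binding.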